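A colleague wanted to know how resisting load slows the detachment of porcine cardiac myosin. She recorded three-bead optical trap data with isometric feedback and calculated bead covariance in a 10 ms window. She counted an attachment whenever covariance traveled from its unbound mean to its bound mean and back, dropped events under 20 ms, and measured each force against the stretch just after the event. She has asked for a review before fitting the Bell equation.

Rejoin interrupted attachments before dropping anything. Return to the unfiltered list and merge neighbors whenever their gap is under 20 ms, twice the window, and motor-bead force does not return to baseline within it. Take that baseline and its noise from long unbound stretches nearby. Both tests must pass, since timing alone would join real rebindings.

Her detection rule looks strict, but under feedback, covariance can briefly jump all the way to the unbound level while myosin holds on. Such false endings add to the detachment rate, proportionally most at high load where the true rate is slow, and so shrink the Bell distance. Early fragments also read too little force, because their supposed baselines are still loaded. Her 20 ms filter repairs neither error.

She should apply that filter after merging and include the cutoff in the fit. Each force should be averaged with 2 ms trimmed from both ends, then referenced to the relaxed baseline after final release. Since the gap limit is only a working rule, she should also report the fraction merged and compare fits with other limits and without merging.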